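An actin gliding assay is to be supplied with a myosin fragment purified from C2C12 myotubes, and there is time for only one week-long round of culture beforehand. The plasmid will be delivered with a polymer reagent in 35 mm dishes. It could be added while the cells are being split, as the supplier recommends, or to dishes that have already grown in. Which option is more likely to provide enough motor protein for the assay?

Myotubes form only where healthy myoblasts are in contact, and the protein for this assay is harvested from myotubes. The supply can therefore be written approximately as follows.

Purified protein = number of dishes × myotube mass per dish × fragment per unit of myotube mass × fraction recovered.

With dish number and recovery fixed, the choice rests on the two middle terms. Polymer transfection in suspension can leave few, small myotubes, which lowers the first of these, though that evidence is visual only. Those myotubes also express weakly, which lowers the second. The cause is unknown, but the argument does not depend on it, because attached transfection gives much better expression. Seeding two-thirds more cells does not repair the suspension route.

Expression in attached cells also depends on the liquid volume. When the transfection solution replaces the medium, 200 µL per dish yields less than 400 µL with the same DNA, probably owing to poorer coverage.

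To supply the assay, choose the established dishes at about 95% confluence, and add 200 µL of complexes to 200 µL of serum-free DMEM on each.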